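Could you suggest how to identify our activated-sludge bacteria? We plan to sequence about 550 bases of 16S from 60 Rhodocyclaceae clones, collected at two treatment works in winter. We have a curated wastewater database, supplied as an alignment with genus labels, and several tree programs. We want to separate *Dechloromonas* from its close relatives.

Those programs would all be fed by one source. A check that contains the thing being checked tends to endorse it, right or wrong. Geneticists meet this when a fluorescent reporter carries a fragment of the native protein: the antibody meant to verify it recognises that fragment, and guarantees a match.

For you, the common ingredient is the reference alignment with its names. A few misaligned bases could have every program put a relative into *Dechloromonas*, overstating its share.

I can't say that your database has this fault. However, curated alignments and labels can mislead between close genera. In lake bacteria, the label Lhab-A2 apparently spans both *Limnohabitans* and *Polaromonas* relatives. Export your candidate groups, and add near-full-length cultured sequences from every adjacent genus. Remove all gaps, then run references and clones through MAFFT together. Make one tree with the references intact and another trimmed to your region. Reliable groups should hold together in both. Accept *Dechloromonas* only for clones that stay with its cultured members, and leave unstable ones at family plus database label.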